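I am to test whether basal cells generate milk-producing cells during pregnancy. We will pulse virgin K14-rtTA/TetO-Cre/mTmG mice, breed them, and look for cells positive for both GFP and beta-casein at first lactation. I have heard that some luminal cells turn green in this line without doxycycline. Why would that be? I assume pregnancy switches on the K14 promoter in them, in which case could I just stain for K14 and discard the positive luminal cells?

A quick count of green, casein-positive cells would credit basal cells with milk producers they may never have made. Lactating mice of this genotype do carry small luminal clones without doxycycline, with no labeled basal cells beside them. Clean virgin glands and a long washout do not rule that out, and casein tells me only what a cell does now.

I am on weaker ground about the reason. Promoter leak during pregnancy is the leading explanation, but I was treating it as settled. Even if it is right, a brief burst of activity could leave permanent GFP and no K14 protein by lactation, so my staining filter would be unreliable. Nor should I dismiss every clone in a pulsed mouse, since a few might come from real conversion.

I need a design that works whatever the mechanism is.

1. I'll reserve several females with all three transgenes and never give them doxycycline.

2. I'll check some induced littermates right after the pulse for luminal labeling.

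3. I'll breed both groups and collect them on day 1 of their first lactation.

4. In each mouse I'll count green luminal clones per epithelial area, recording casein staining and any green basal neighbors.

5. I'll try the induced mean minus the untreated mean as an approximation of the pulse-dependent signal, with mice as replicates.

6. If there is a clear excess, I'll seek independent evidence. One option is to label nearly all luminal cells with K8-rtTA, with its own undosed controls, and look for dilution over pregnancy. Dilution would indicate unlabeled input without identifying its source, so I would read it together with the basal trace.

If the groups look alike, I'll report leak as the better-supported reading. I'll say basal cells make milk-producing cells only if the excess is clear, the pulse was strictly basal and the second trace agrees. I am dropping the K14 filter and setting aside the untreated females now.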